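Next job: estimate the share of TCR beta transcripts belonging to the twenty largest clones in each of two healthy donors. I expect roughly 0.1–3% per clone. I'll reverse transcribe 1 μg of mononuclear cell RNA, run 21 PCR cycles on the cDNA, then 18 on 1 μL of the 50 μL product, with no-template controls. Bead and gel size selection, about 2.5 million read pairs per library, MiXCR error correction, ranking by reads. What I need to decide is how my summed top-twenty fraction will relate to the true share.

My first question is whether 39 cycles could let lucky molecules become the top clones. That depends mainly on how many molecules start. One microgram of RNA represents roughly a million mononuclear cells, about half of them T cells. Even with inefficient reverse transcription, I'd estimate around 100,000 usable TCR beta cDNAs. A 0.1% clone then starts with about 100 copies and has 10% relative sampling error, while a 3% clone has about 2%. Random amplification matters mostly in the first few cycles and averages across those copies. To dominate the ranking, it would need the leading clones to start with only a handful each.

The transfer of one fiftieth looks like a bottleneck, but after 21 cycles each founder has roughly tens of thousands to a million descendants, so hundreds or more carry over. Sequencing is ample too, giving a 0.1% clone up to about 2,500 read pairs. Picking the observed top twenty slightly favours upward fluctuations, but this mostly swaps similarly sized clones near the cutoff.

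Systematic bias wouldn't average away so readily. The primers aren't specified, and an unbalanced V-gene multiplex could distort individual clones severalfold, which would call for calibration. With template switching and common primers, the amplicons share priming sites and have similar lengths, so amplification and size selection should treat them much alike. Modest efficiency differences will also partly cancel in a sum of twenty.

I expect the summed top-twenty read fraction to be close to the true transcript share in each donor, roughly within 10–20% in relative terms with common or well-balanced primers. The largest clones should be real, with some shuffling around rank twenty. I'd go ahead, using all assigned TCR beta reads as the denominator.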